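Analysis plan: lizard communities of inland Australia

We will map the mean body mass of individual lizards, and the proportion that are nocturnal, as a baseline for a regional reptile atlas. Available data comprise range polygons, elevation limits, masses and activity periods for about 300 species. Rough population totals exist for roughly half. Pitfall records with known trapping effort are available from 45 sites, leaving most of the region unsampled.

Our primary maps will weight every species in a cell equally. This biases a mean only to the extent that local abundance covaries with the trait. Population divided by range area will serve only as a challenger, because it ignores variation within ranges and can introduce far more error than it corrects.

1. We will remove elevations outside each species' limits and overlay the ranges on a 20 km equal-area grid, retaining species that have no population total.
2. We will log-transform body mass.
3. For a cell with S species, mean log mass will be Σt/S, where t is each species' log mass. The nocturnal proportion will be the number of nocturnal species divided by S.
4. Within each pitfall site, we will correlate log abundance with log mass and compare log abundance among activity classes by analysis of variance. A strong relationship will warn us that the primary map underrepresents the traits of common lizards.
5. We will reserve widely spaced sites for validation. Observed values will be Σnt/Σn, where n is captures per trap-night. For nocturnality, t will be 1 or 0. We will regress mapped on observed values and report both R² and slope.
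6. We will validate the density-weighted maps in the same way, then repeat both versions using only species with population totals, so that coverage is not confused with weighting. Density weights will be adopted for a metric only if they improve its validation.

We anticipate that mapped gradients may be half as steep as real ones or less, with high values underestimated. Agreement in species richness will not count as evidence for the trait maps. The case for equal weights rests largely on winter birds, and pitfalls catch some lizards more readily than others, so our conclusions will depend on the local validation and will acknowledge that sampling bias.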